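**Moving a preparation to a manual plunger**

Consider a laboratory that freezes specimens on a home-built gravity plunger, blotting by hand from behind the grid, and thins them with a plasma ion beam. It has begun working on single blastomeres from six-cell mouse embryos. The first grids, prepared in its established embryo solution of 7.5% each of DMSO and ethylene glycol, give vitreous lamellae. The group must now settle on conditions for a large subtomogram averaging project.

A vitreous lamella shows that there was enough cryoprotectant, but it cannot show whether there was too much. Any excess narrows the contrast between protein and its surroundings, making particles harder to align on any instrument. The first successful condition should therefore begin a downward titration.

A 35 µm blastomere requires roughly a third of the dose used for an 80 µm embryo. The reference value is 2.33% of each agent, with 1.75% of each falling short. Because blotting and cooling vary among plungers, the threshold must be located afresh:

1. Prepare grids at final concentrations bracketing the reference, such as 1.75%, 2.33% and 3.5% of each.
2. Hold blotting constant and keep the cells apart, since clusters are hardest to vitrify.
3. Mill several cells per condition and inspect them for crystalline ice.
4. Retain the weakest solution that is dependably vitreous.

How much resolution this change alone buys has not been established. A laboratory can assess the benefit to its own images by comparing contrast at equal lamella thickness and defocus.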